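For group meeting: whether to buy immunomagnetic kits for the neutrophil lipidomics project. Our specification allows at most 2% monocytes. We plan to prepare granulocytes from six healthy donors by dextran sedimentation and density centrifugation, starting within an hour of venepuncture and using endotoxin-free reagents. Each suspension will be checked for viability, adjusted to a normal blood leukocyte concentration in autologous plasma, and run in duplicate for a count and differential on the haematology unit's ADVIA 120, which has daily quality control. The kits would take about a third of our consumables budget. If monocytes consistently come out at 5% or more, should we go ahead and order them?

A consistent monocyte reading of 5% or more would seem to show that the preparation fails the specification and needs magnetic purification. Yet that would be a surprising result for this method. Monocytes normally remain at the density interface while granulocytes pellet, and fresh blood from healthy donors usually separates well. Prompt processing and endotoxin-free reagents further reduce the chance of abnormal separation. Carryover from the interface is possible, but it should generally bring lymphocytes along too.

The alternative is that the preparation is clean and the analyser is mislabelling neutrophils. The ADVIA 120 identifies monocytes largely by light scatter and peroxidase staining, using classification designed for whole blood. Neutrophils stain strongly and monocytes more weakly. If sedimentation, centrifugation and washing shift the staining or scatter of some neutrophils, for example through partial degranulation, those cells can enter the monocyte region. Only one neutrophil in twenty would have to move to produce the stated result.

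Inherited myeloperoxidase deficiency can cause a similar error, but is far too uncommon to explain six donors. A processing effect, however, would recur in every preparation. Autologous plasma and a normal cell concentration would not reverse it, and affected cells could remain viable. Duplicates establish precision, while daily quality control establishes performance on control material, so neither validates the differential for isolated granulocytes.

Misclassification is therefore a serious possibility, and arguably more likely than consistent contamination at that level, although the analyser result alone cannot distinguish them. The kits should not be ordered on that evidence. Check the same suspensions by flow cytometry with CD14 and CD66b, counting CD14-bright, CD66b-negative cells as monocytes. Buy the kits if that measurement confirms more than 2%, and otherwise keep the existing preparation.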